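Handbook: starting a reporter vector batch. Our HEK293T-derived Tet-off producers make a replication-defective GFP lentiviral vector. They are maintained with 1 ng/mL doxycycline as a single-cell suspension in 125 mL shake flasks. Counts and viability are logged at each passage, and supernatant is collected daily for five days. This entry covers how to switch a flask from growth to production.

These cells grow in suspension, so there is no cell layer to protect. Rinsing is a concern when 293T producers cling weakly to plastic and must stay there through a week of harvests. It tends to make their total yield lower and less consistent, probably by loosening them, so those cultures are simply drained and refilled. Here, use the ordinary wash.

1. Count the cells and check viability, to give a baseline for handling losses.
2. Spin at 200 × g for five minutes and remove the supernatant, which holds most of the doxycycline.
3. Resuspend gently in warm, drug-free medium and spin again. This clears the drug left in the liquid around the pellet.
4. Resuspend in drug-free medium at the usual production density and return the flask to the shaker promptly, because pelleted cells run short of oxygen.
5. Recount to confirm that the cells were recovered.
6. Record infectious titer and volume at each collection. Multiply them and sum across days, since one strong day can misrepresent a batch.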